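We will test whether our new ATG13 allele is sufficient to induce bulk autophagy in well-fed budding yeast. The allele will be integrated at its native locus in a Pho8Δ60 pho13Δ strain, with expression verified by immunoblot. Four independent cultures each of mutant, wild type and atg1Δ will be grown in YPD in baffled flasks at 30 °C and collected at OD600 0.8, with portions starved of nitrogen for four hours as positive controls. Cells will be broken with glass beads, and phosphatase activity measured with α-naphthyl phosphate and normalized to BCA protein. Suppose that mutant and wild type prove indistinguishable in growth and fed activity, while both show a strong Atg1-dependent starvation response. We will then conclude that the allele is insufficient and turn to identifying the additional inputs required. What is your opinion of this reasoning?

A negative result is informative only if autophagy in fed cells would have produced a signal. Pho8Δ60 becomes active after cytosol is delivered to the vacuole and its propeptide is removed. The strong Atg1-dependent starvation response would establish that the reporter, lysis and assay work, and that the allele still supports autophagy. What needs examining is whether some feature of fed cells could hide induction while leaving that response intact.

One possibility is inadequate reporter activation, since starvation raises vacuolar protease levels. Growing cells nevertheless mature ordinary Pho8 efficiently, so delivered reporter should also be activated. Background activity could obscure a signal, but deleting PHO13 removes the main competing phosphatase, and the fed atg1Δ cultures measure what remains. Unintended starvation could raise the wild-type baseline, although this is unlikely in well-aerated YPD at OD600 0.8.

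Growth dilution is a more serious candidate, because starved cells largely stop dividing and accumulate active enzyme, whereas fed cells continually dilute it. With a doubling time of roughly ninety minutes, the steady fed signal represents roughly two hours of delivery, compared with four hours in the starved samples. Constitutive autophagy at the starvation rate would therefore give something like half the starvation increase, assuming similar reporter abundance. But must a sufficient allele approach that rate? One-fifth of it would be real induction, yet would give only about 11% of the starvation increase, which background variation could hide. The plan assumes that a strong positive control proves sensitivity. That feels safe because strain, reporter and assay are identical, but the control escapes the dilution affecting the test samples. Equal growth does not help, since dilution shrinks the difference between strains while background remains.

The negative would therefore be inconclusive. Arrest fed cultures at OD600 0.3 with 200 mM hydroxyurea and compare strains at four and eight hours, confirming by Sch9 phosphorylation that TORC1 stays active. Rising mutant activity against a flat wild type would indicate induction, while two flat traces would better support insufficiency.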